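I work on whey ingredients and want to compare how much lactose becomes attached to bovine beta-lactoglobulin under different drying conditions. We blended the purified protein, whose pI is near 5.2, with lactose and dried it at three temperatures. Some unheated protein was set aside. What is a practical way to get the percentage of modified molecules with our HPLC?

Most people would reach for a boronate column and its standard buffer of 250 mM ammonium acetate with magnesium chloride. The column is suitable, but that much salt can retain unmodified acidic protein, making gentle drying look damaging.

Begin instead with magnesium-free 100 mM ammonium acetate at pH 8.6, after removing lactose by size exclusion. Inject unheated and dried protein across several salt levels. Go as low as reproducible areas permit, aiming for minimal binding of the unheated sample.

Release bound protein with 400 mM sorbitol in the same buffer, and try more to prove elution is complete. Apparent glycation is the retained area over the combined retained and unretained areas at 280 nm, each blank-corrected. List the unheated value as well.

These conditions are borrowed from one fungal enzyme, and lactose adducts may bind differently, so obtain intact masses for both fractions. Each lactose adds 324 Da, and even unheated whey protein may carry some. Unmodified protein in the eluate signals overcounting. Raise the salt only if plenty of lactosylated protein runs through.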